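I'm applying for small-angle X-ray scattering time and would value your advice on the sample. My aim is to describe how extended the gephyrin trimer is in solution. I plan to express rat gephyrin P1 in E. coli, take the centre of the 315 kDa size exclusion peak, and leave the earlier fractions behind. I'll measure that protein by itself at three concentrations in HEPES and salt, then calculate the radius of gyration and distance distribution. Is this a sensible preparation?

Yes, it suits your question. Discarding the early fractions causes trouble when the goal is to reconstitute gephyrin with SH3-lacking collybistin. There, trimers in plain buffer give no complex detectable by size exclusion, and you would want the higher oligomers, brain lipids, or both.

You are measuring the trimer by itself, so there is no partner to recruit. Scattering is weighted heavily toward large particles, and even a small amount of higher oligomer would inflate your radius of gyration. Lipid micelles would contribute scattering of their own.

Take a narrow cut from the trimer peak, and save the column buffer for background subtraction. Spin the samples just before measurement, or use in-line size exclusion if the beamline offers it. Check that the Guinier region is linear, that the radius of gyration is consistent across your concentrations, and that successive frames show no radiation damage. Confirm that the estimated mass fits a trimer.

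Go ahead with the lipid-free trimer pool, and leave the larger species out.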